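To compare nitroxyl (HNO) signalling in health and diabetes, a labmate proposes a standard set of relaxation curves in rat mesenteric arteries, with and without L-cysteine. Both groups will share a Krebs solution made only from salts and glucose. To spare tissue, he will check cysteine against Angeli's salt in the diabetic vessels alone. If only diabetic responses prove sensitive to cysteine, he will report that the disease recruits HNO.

This design could produce his expected answer with no change of mediator at all. When Krebs lacks a chelator, 3 mM cysteine inhibits Angeli's salt in diabetic rat mesenteric arteries but fails in healthy ones, although the HNO donor is identical. His check would pass while the healthy arm gave a false negative.

He should add EDTA for both groups, since it restores inhibition of Angeli's salt in the healthy vessels. The necessary amount is unsettled, and the usual artery-buffer level of around 26 µM is somewhere to begin.

That rescue is not established for other donors or for HNO made by the vessel. Each group should have its own full Angeli's salt curves, with and without 3 mM cysteine, in the working buffer. A displacement to the right counts as inhibition, and so does a depressed maximum. In diabetic arteries he should expect mainly the former. Such inhibition of his test response would be evidence for HNO, short of proof.

I would approve the plan once EDTA and the healthy control are written in.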